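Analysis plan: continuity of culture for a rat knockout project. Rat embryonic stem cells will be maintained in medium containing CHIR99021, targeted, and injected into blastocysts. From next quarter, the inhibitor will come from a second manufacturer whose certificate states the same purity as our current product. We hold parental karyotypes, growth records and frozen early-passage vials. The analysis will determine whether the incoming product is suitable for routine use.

The primary outcome will be the euploid fraction. Changing CHIR99021 supplier can double aneuploidy or worse within about three passages while growth and survival look normal, so neither culture health nor stated purity will justify acceptance. How often products differ is unknown, and we will test ours directly.

Working stocks will remain frozen or in the current product. One karyotyped vial will be divided between media differing only in inhibitor source, with a second thaw as a replicate if available. After at least three passages of about 48 hours, a blinded reader will score about 55 G-banded metaphases per culture and record the chromosomes affected.

With p the euploid fraction and n the metaphase count, we will report this approximate 95% interval:

(p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

Acceptance requires that p_new meet our injection threshold and that the upper limit fall below our prespecified unacceptable drop. Inconclusive results will prompt further scoring. Failure will mean continuing with the current product and unexposed cells. Every karyotype will list supplier and lot, and clones will be karyotyped again before injection.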